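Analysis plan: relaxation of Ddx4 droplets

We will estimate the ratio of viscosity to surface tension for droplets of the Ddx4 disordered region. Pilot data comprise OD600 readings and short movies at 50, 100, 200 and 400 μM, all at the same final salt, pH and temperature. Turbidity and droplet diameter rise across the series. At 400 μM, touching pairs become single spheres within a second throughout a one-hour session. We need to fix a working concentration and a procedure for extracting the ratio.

We will work at 400 μM to obtain large droplets and frequent encounters. High loading can backfire when an aggregation-prone domain, particularly one dissolved directly from powder, stalls as tiny droplets that stick without merging. Our highest concentration gives complete, rapid fusion for the whole session, so that arrest is absent and the usual equilibrium reasoning applies. The droplet volume fraction is (C − Csat)/(Cdense − Csat), where C is total protein, Csat is the saturation concentration and Cdense is the dense-phase concentration. Raising C supplies more droplet material.

1. We will make three independent preparations under the pilot conditions and load them into sealed, passivated chambers to limit evaporation and wetting.
2. We will record during the first hour, choosing a frame rate that gives at least ten frames across each relaxation.
3. We will select isolated pairs of similar size. Pairs that are pinned to the glass, leave focus or meet a third droplet will be excluded, and the exclusions will be counted.
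4. For each frame after the neck has broadened, we will fit an ellipse and calculate the aspect ratio A as the long axis divided by the short axis.
5. We will fit A(t) = 1 + (A0 − 1)exp(−t/τ), where A0 is the starting aspect ratio and τ is the relaxation time, and measure the final radius R.
6. We will plot τ against R for each preparation. The slope estimates viscosity divided by surface tension, up to a numerical factor of order one. We will inspect the residuals for curvature.
7. We will report the mean slope and its spread across preparations, together with the concentration, buffer, temperature and range of radii.

The pilot is sufficient to settle the concentration, so the remaining protein will go toward these replicates.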